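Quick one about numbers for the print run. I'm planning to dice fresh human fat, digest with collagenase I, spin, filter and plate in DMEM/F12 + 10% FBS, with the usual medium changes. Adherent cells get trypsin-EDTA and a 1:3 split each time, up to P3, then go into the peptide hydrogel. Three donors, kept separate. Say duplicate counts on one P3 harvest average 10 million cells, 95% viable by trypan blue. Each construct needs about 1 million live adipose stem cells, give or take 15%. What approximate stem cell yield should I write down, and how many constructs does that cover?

The straightforward reading is 10 million cells at 95% viability, so about 9.5 million live adipose stem cells, enough for nine constructs.

What could undo that is cell identity, since trypan blue counts any live cell. Digested fat also releases endothelial cells, macrophages, lymphocytes and red cells, and together they make up much of the fresh pellet. If you load 1 million live cells per construct, these would have to exceed about 15% of the P3 harvest to push you below your lower limit of 850,000.

That's unlikely with your protocol. Red cells and lymphocytes don't attach, so they leave with the first medium changes. Macrophages do attach, but they barely divide and tend to stay on the plastic during routine trypsinisation. Endothelial cells grow poorly in DMEM/F12 with serum and no added growth factors, while the stromal cells thrive. Three 1:3 splits also mean roughly 27-fold expansion, so even a non-dividing population making up 30% of the first confluent flask would be diluted to about 1%. I'd expect a few percent at most to remain, which is less than ordinary counting error. Even 5% would leave you with 950,000 of the intended cells per construct, comfortably in range.

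So the simple calculation holds, taking adipose stem cells in the usual sense of the cultured, adherent stromal population. Write down **approximately 9.5 million live adipose stem cells for that donor's harvest, covering nine constructs** at 1 million each, with about half a million left for pipetting losses. Use the other two donors' own counts for their runs. If they yield similarly, you'll have about 27 constructs in total.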